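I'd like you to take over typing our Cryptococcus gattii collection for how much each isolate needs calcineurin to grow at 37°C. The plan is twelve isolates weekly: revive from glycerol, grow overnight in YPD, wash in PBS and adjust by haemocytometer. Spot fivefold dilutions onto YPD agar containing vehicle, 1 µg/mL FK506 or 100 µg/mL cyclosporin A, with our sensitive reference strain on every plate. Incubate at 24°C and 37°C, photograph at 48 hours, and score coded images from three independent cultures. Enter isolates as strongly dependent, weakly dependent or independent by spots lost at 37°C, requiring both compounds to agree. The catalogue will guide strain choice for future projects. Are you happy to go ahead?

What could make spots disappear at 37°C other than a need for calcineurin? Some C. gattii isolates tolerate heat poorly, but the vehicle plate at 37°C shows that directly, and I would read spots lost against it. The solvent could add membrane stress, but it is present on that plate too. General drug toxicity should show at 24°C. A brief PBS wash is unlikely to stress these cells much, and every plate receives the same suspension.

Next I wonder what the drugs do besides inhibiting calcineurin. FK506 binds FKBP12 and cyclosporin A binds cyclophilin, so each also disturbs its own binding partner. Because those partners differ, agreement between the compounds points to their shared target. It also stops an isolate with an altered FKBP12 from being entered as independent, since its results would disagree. But does agreement mean as much when an isolate keeps growing? Both drugs must enter the cell and escape efflux, so one trait could weaken them together. The sensitive reference shows that the plates contain active drug, but not that calcineurin is inhibited inside another isolate. A tolerant isolate could therefore need the enzyme badly and still be entered as weakly dependent or independent in all three cultures. Higher doses would leave the same doubt, whereas removing the enzyme would resolve it.

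I would run the screen, but enter weak responders and non-responders as drug-tolerant, with dependence unresolved. Before assigning any of them a category, I would make two independent deletions of the calcineurin catalytic subunit and compare them with their parent at 24°C and 37°C, on agar and in liquid.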